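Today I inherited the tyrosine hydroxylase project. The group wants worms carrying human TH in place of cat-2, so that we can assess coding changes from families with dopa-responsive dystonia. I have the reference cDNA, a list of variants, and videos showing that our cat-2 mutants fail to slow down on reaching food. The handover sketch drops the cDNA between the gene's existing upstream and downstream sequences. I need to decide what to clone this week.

What would I conclude if the sketched strain failed to slow? I would be tempted to blame the human enzyme. But PTEN between the daf-18 promoter and 3′ UTR can be transcribed and look null, despite being able to rescue at one copy. Clean sequencing and RT-PCR would not settle my case either.

We aren't studying 3′ UTR regulation, so unless it proves essential for cat-2, I'll borrow the full PTEN solution. That means native promoter, GFP::T2A, in-frame TH with a stop codon, unc-54 3′ UTR, and a floxed neomycin resistance and pharyngeal GFP cassette left in place. I can't tell which piece matters, and a precedent from one gene guarantees nothing for TH.

This week I'll clone only the reference donor and a TH-free null donor, sharing roughly 500 bp arms and a cut just beyond the start codon. I'll film both strains with wild type on the same day. Rescue well beyond plate variation means I can build the variants identically, including an inactive control. Otherwise, I'll overexpress TH from an array in dopamine neurons before doubting conservation.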